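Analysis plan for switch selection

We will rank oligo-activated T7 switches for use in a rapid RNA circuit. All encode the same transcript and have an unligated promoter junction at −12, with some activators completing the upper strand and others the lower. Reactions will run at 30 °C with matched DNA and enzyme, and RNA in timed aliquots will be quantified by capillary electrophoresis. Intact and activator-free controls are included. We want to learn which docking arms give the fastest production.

We will classify switches by nicked strand before comparing arms, since pooling could credit an arm with a strand effect. Template-nicked promoters should approach the intact rate, while non-template-nicked promoters may run at around half of it. We will fit early RNA accumulation against time, divide each slope by the intact control's, and rank arms within each class. Because prior support is limited and indirect, we will estimate the class difference ourselves. Designs with a continuous non-template strand will be preferred for speed, with the others reserved for intentional delays.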